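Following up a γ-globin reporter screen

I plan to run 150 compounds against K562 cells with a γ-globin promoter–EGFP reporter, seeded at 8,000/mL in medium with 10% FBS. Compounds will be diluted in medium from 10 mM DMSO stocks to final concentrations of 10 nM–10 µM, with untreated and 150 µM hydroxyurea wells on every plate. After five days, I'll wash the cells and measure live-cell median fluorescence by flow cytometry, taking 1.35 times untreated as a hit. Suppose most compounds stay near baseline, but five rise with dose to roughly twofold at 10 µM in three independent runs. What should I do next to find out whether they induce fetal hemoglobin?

Retest the five from fresh stocks, measuring endogenous γ-globin mRNA by RT-qPCR and fetal hemoglobin by HPLC, alongside viability, vehicle and hydroxyurea controls. Using parental K562 cells also lets you check for compound fluorescence. Then test confirmed compounds in erythroid cultures from adult CD34+ cells, measuring percentage HbF, F-cells and maturation.

Reproducible, dose-dependent twofold increases justify this work. Although DMSO rises with dose, it peaks at only 0.1%, and the many inactive compounds carry the same amount, so the solvent does not explain your hits. The primary cells matter because K562 cells already express γ-globin and make almost no β-globin, so they cannot show reactivation in an adult erythroid setting.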